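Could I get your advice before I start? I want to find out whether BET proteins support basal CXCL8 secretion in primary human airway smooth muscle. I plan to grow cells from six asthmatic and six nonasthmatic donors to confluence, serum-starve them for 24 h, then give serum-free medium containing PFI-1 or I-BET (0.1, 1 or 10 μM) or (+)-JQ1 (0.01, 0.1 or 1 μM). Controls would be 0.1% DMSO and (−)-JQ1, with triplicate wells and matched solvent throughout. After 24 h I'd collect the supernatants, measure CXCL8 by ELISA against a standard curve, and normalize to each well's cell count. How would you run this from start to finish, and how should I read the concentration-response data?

The measured CXCL8 begins as a transcript, is translated and secreted, and accumulates over 24 hours. Protein made during starvation would blunt any apparent inhibition, so the wells should be washed before dosing. Some new CXCL8 will remain inside cells or bind matrix and plastic, but with matched wells and volumes that fraction should be similar across treatments and is unlikely to create a concentration response.

Output could also fall because cells are injured. To mimic a halving of secretion, toxicity would have to disable roughly half the cells, and detached cells are already accounted for by the count. Confluent, quiescent smooth muscle is unlikely to suffer that much in 24 hours at these concentrations, and arrest of proliferation matters little in starved cultures. Counting with trypan blue provides a sufficient check.

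In practice, use donors at similar passages, starve, wash, and add equal volumes of each treatment in 0.1% DMSO, matching (−)-JQ1 to the active enantiomer's concentrations. At 24 hours, collect and spin the supernatants, freeze single-use aliquots in low-binding tubes at −80 °C, and count the cells. Dilute samples into the ELISA's working range, with both donor groups on each plate. Multiply concentration by dilution and medium volume, then divide by viable cell number. Average the triplicates to give six values per group, and report both absolute secretion and percentage of each donor's DMSO control, since asthmatic baselines may be higher.

The plan is sound, and the likeliest result is a concentration-dependent fall in both groups, with (+)-JQ1 acting at the lowest concentrations and (−)-JQ1 doing little. That pattern across three inhibitors, with viability preserved, shows that BET proteins support basal CXCL8 secretion. Three concentrations will only bracket potency, so compare groups through the group-by-concentration interaction instead of fitted IC50 values.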